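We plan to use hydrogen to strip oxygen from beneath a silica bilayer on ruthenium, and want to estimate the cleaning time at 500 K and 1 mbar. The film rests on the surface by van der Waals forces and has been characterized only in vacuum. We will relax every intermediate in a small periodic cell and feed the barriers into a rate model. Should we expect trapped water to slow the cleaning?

Notice that in a small repeating cell, relaxing a weakly held cover lets the entire sheet reposition itself for each molecule beneath it. A real cover, anchored over unreacted regions, may lack that freedom. With its working position unknown, the calculation describes just one limit of its behavior.

In this system, the direction of the difference is known. Compared with pinned silica, sliding silica can lower the OH + H barrier by around 0.7 eV, apparently by bringing a ring center over the transition state. It also makes water escape many orders of magnitude slower. Expect your plan to lean toward trapping, so it might talk you out of a workable cleaning procedure. Trapping may really matter at 1 mbar, but this one calculation cannot establish that.

Add a second pathway from the same optimized start, with x and y of all film atoms held and z left free. Freezing the heights too would probably overstate repulsion. In both series, calculate hydrogen entry and water escape through each layer, and solve the kinetics separately at your pressure. Estimate water coverage as its formation rate per site divided by its escape constant. If both series give negligible coverage, expect little delay from water. If only one fills up, report trapping as unresolved and give the cleaning time as a range.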